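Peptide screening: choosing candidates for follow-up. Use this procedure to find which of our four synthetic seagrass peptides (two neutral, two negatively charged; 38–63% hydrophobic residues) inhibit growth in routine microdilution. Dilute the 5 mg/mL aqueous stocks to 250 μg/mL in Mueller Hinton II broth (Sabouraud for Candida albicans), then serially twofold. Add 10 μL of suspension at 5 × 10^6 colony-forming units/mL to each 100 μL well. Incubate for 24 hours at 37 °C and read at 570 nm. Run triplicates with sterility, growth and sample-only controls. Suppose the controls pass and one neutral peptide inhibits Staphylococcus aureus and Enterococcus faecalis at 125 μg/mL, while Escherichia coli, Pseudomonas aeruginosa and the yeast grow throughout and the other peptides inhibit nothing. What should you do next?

Let's first check what the wells experienced. Our inoculum ends up near 4.5 × 10^5 colony-forming units/mL, which is standard for bacteria. Adding it dilutes the peptide slightly, so a nominal 125 μg/mL is about 114, well within one twofold step. The controls cover contamination, poor growth and turbidity from the peptide alone.

Could the broth's salts be hiding activity? Salt weakens many cationic peptides by screening their attraction to negatively charged microbial surfaces. Ours are neutral or anionic, so we have little such attraction to lose. Screening would, if anything, reduce repulsion of the anionic pair, and divalent cations can help them bind. To change our shortlist, salt would have to suppress an otherwise active peptide across the whole range, and these charges give us little reason to expect that. Activity seen only in dilute buffer would also be a different property from the one we are screening for.

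The pattern itself makes sense. A fairly hydrophobic neutral peptide could reach the membrane of both Gram-positive species while being excluded by the Gram-negative outer membrane, although we haven't shown that mechanism.

So we take the active neutral peptide forward as a modest Gram-positive hit. We confirm its minimum inhibitory concentration with a fresh batch of verified identity and purity, plate from clear wells to see whether it kills, and test more staphylococcal and enterococcal strains. We also measure haemolysis and mammalian cell toxicity at and above 125 μg/mL. We record the other three as inactive up to a nominal 250 μg/mL under these conditions and set them aside.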